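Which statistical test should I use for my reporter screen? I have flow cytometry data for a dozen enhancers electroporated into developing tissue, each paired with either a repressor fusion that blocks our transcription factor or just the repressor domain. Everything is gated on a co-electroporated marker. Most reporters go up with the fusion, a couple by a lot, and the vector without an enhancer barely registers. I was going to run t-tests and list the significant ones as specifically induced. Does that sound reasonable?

Best answer: You need another reporter before you need a test. A dominant-negative fusion can push up enhancers that have nothing to do with your factor, so t-tests against the repressor alone will overcall. Your empty vector reports leakiness, but it can stay near zero while working enhancers rise.

Repeat the screen with at least one enhancer, preferably several, from an unrelated cell type in your tissue. Keep the backbone identical, check that the signal is countable, and avoid enhancers or cell types your factor controls. Give these references both effectors, with about four biological replicates in each of two independent experiments.

Now fit log percentages with a reporter-by-effector interaction. This estimates S, the candidate's fold change divided by the reference's. List a candidate only if it rises significantly and the multiplicity-adjusted confidence interval for S lies above 1 in both experiments.

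Don't be surprised if the references climb two- to fourfold, though that range is too thinly supported to use as a cutoff. Candidates that merely match them are indistinguishable from background, whatever their p-values. Some could still be modest real responses that this assay cannot resolve.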